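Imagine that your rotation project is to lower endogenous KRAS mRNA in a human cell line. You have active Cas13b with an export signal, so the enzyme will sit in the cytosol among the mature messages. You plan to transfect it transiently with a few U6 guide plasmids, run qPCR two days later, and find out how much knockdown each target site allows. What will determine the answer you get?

You will probably say the spacer, but the promoter driving it matters too. Take the same enzyme and the same spacer, move the guide from U6 to a modified U1 cassette, and KRAS knockdown improves. Stay with U6, and you may blame the site for a shortfall in guide expression.

Why? For CasRx, we know that U6 guides mostly sit in the nucleus even with the protein outside, while capped U1 guides get out to the cytosol. For Cas13b, that is our best guess, and U1 could simply be delivering more intact guide.

So borrow the U1 gene. Keep its promoter, some 400 base pairs, and have transcription begin on an A. Now cut out the snRNA body. Be sure that stem-loop 4 goes, and the Sm site too, because that is a return ticket to the nucleus. In the gap, put your 30-nucleotide spacer and direct repeat. Behind them, leave the natural downstream region and 3′ box.

Save U6 for nuclear jobs, or for a validated guide that already does enough. For these new KRAS guides, start with U1.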